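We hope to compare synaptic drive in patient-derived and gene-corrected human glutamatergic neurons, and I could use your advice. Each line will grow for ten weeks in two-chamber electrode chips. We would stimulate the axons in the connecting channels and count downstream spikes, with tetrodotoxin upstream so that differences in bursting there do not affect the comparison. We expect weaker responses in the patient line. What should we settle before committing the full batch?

Settle the silencing drug first, because it could flatten responses in both lines and conceal a difference. In older mouse hippocampal cultures, upstream tetrodotoxin suppresses most channel-evoked responses downstream, likely by disabling the stimulated axons, while the spontaneous rate looks healthy. In younger ones, upstream CPP plus CNQX stops local responses and preserves those downstream. These glutamate antagonists are your best candidate, but human neurons need their own check.

Take one ten-week culture from each line through four recordings: untreated, after a sham medium change, with 50 µM CPP plus CNQX upstream, and with 1 µM tetrodotoxin added to that. Keep the downstream medium 2 mm higher and wait 20 minutes after each change. Each time, deliver 200 biphasic pulses of ±800 mV, 260 µs per phase, at 3-second intervals. Score network responses as well as spikes at 10–300 ms in both chambers.

Downstream loss with the antagonists alone would suggest drug leakage or reliance on upstream bursts. Once you see upstream responses disappear while downstream ones persist, commit the batch using CPP plus CNQX.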